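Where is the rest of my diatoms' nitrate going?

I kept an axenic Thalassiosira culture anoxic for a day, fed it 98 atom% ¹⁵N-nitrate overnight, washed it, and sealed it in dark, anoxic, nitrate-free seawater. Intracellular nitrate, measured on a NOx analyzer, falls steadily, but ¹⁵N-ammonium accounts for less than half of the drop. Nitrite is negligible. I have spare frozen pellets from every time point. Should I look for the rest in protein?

Best answer: Analyze your time-zero pellets first. Starvation can leave old nitrate inside cells, and washing does not remove it, so the reloaded store may be only about half labeled. Your analyzer counts both isotopes, while your ammonium assay misses everything made from ¹⁴N.

Freeze and thaw at least three pellets repeatedly. Measure total nitrate and ¹⁵N-nitrate in each extract, correcting for adhering medium. For the isotope measurement, remove nitrite, reduce nitrate with cadmium, convert the resulting nitrite to N₂ with sulfamic acid, and use isotope ratio mass spectrometry. Then calculate:

f = ¹⁵N-nitrate / total nitrate

Yield = gain in excess ¹⁵N-ammonium / (f × drop in stored nitrate)

If f were 0.5, an apparent 44% would become 88%, leaving little to look for in protein. Carry the error in f into the yield.

This assumes constant f, so confirm that the cells had no outside nitrate to take up and that recovery does not significantly exceed 100%. Pursue assimilation if a gap survives the correction.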